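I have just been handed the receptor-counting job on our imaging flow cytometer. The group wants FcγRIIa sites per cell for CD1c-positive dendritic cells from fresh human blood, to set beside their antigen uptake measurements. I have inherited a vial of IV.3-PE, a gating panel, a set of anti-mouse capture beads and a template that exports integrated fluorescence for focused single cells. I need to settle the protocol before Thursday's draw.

My first question is what else IV.3 will stick to. These cells can carry FcγRIIb too, and IV.3 binds that relative at the concentrations needed to fill FcγRIIa. Images will not help, since both receptors sit on the same membrane. I would be measuring IIa plus some unknown fraction of IIb. Using less antibody would leave IIa unfilled, and neither Fc block nor background subtraction removes the extra signal. So I need an FcγRIIb block in every tube I take a number from, beyond the pilot as well.

I will start with washed cells on ice in azide buffer, to keep surface receptor numbers steady. Human TruStain FcX goes in first to limit Fc-mediated binding. Next comes unlabeled 2B6 at 10 µg/mL for about 15 minutes. I want the aglycosylated N297Q version because its own Fc binds Fcγ receptors poorly. Without washing, I will add saturating IV.3-PE and the gating antibodies, wait about 20 minutes and wash cold.

Each session needs beads stained at the same IV.3 concentration and acquired at the same settings. I must titrate on cells and beads separately, since a plateau on one proves nothing about the other. I will fit log capacity against log integrated fluorescence, convert the cell values, then subtract the converted fluorescence-minus-one value.

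Other groups have had mixed results with this, so anyone following these notes should test it as I will, using an extra tube without 2B6. Blocking should take B cells almost to background and leave monocytes about where they were. If B cells stay bright, I will raise the 2B6. The drop on dendritic cells estimates the error I avoided. I will also try staining with and without FcX, in case it competes.

I will label the results as antibody-binding sites, since one IV.3 can occupy two receptors. Any later tubes for measuring FcγRIIb itself must omit the 2B6 block.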